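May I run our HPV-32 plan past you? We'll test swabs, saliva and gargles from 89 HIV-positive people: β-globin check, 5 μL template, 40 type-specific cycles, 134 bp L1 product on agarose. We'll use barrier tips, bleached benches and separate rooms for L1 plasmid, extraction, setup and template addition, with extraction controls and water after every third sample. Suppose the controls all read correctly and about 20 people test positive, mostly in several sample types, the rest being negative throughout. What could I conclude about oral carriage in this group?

Let's imagine that the 20 positives were wrong despite clean controls, and work backwards. Plasmid or old amplicon would give exactly the right band, and 40 cycles can reveal a few stray copies. A sporadic event could also miss the blanks. But with three samples per person we have about 270 specimens and 90 water controls. If contamination caused 40 to 60 positive specimens, we would expect roughly 15 to 20 positive waters too, and the positives would be scattered among participants. Instead we have clean blanks, positives clustered within people, and about 69 people negative throughout. An odd false positive remains possible, but it would barely move the result.

What could follow a person while escaping those controls? Contamination of a whole sample set at collection could, but that needs a repeated source of HPV-32 DNA where specimens are taken, away from the plasmid and products. Nothing here suggests one. Amplification of a related HPV type would also follow the person. However, it would have to prime efficiently with type-specific primers, give the same product size and be common in these mouths. That is unlikely to explain much of the signal, and sequencing a few products would confirm their identity.

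We can therefore conclude that HPV-32 DNA is commonly detectable in the mouths of this group: about 20 of 89, or 22%, with a 95% confidence interval of roughly 15 to 32%. Agreement across sample types supports real carriage at the time of sampling, and the β-globin results make inadequate specimens an unlikely explanation for the negatives, although very low loads could be missed. We would need follow-up samples to claim persistence, and a comparison group to attribute the frequency to HIV.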